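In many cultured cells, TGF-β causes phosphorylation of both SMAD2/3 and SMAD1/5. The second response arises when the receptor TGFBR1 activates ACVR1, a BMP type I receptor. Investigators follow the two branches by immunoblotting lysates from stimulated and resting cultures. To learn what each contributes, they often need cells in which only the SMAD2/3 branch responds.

Inhibiting ACVR1 is not enough. A concentration of LDN-193189 that eliminates the BMP response leaves a fainter but visible phospho-SMAD1/5 band after TGF-β. The cause is unsettled, but the inhibited receptor may continue to hold SMAD1/5 within reach of TGFBR1.

The remedy is to pair 1 µM LDN-193189 with 0.125–0.25 µM SB-431542. At 40 to 80 times below its standard dose, this TGFBR1 inhibitor removes the remaining band with little effect on phospho-SMAD2.

Collect lysates at the signal's peak, typically around one hour. Compare resting cells with stimulated cells receiving vehicle, either compound, the pair, or 10 µM SB-431542, which shuts down both branches. Verify LDN-193189 activity against BMP4. Using normalized bands, express each surviving response as (inhibited − unstimulated) / (TGF-β alone − unstimulated). Select the least SB-431542 that, in the pair, gives about zero for SMAD1/5 and nearly one for SMAD2.

Repeat this titration for every line, since the range derives from a few mammary lines. Endothelial cells use ACVRL1 and require their own validation.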